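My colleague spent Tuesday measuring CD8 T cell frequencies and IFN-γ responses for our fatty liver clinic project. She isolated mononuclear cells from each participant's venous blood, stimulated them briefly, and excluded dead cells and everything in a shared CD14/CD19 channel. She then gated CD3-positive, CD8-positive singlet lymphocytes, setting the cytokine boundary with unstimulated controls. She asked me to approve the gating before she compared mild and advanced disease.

A CD14 dump causes trouble in liver tissue or ascites, where strongly cytokine-producing CD8 T cells can carry CD14 and get discarded with the monocytes. Reports of their frequency are mixed, so anyone staining those materials should check it with CD14 in a separate channel. Her cells, however, came from venous blood, where very few CD8 T cells carry CD14. The shared channel removes monocytes and B cells as intended, at little cost to either readout. I approved the gates unchanged and told her to proceed with the comparison.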